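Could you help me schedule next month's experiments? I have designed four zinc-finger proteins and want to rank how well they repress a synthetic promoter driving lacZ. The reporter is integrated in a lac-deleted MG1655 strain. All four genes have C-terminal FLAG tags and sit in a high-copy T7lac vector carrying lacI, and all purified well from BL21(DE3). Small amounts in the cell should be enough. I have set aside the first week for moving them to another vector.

Spend the first few days on a blot instead, because you may already own the constructs you need. A missing T7 polymerase seems to rule them out, but high-copy T7lac plasmids can make modest amounts of protein in non-DE3 E. coli, and IPTG can adjust those amounts.

1. Put all four plasmids, and the empty backbone, into your reporter strain.
2. Grow each with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, collecting cells at OD600 0.6.
3. Probe for FLAG and normalize to total protein. Check every design, since successful purification from BL21(DE3) does not guarantee a band here.
4. Assign each design the dose that brings it to a shared, low abundance. These doses may differ widely. Rank only designs whose levels you can match.
5. Measure β-galactosidase against the empty backbone at each chosen dose. A culture without IPTG may already be partly repressed, so it cannot define full activity.

This behavior has not been established across proteins and backbones. Keep the cloning week in reserve in case your bands are absent or ignore IPTG.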